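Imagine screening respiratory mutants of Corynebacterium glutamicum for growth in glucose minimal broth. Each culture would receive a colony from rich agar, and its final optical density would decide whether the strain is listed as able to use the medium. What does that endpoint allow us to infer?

Final cell number equals the number that start growing multiplied by 2 raised to their number of doublings. A clear tube therefore cannot separate failure to start from inability to multiply. The source plate affects starting in Cta1-only Bordetella bronchiseptica, and could here.

To isolate that factor, hold viable inoculum constant. Retest negatives beside wild type, using washed cells from rich agar and solidified minimal medium, at matched low and high viable counts, in triplicate for 72 hours. Change the inoculum if washing or more cells suffice. Add the passage if only minimal-agar cells grow.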